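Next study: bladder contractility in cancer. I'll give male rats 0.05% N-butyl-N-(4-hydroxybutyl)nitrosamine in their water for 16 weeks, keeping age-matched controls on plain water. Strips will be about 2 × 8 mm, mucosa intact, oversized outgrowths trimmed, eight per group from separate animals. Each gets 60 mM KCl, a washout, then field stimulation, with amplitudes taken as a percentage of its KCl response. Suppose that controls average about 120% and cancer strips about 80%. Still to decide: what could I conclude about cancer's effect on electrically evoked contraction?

Your measure is a ratio, so the first thing to consider is whether cancer could move the denominator. KCl contracts muscle mainly by direct depolarisation, whereas brief field pulses act mainly through nerves. To turn 120% into 80% with no change in electrically evoked force, the KCl response would have to rise by half. Muscle hypertrophy could raise it, but would tend to raise the evoked response too. Similarly, replacing muscle with tumour or thickened mucosa should reduce both, which is why KCl is a better reference here than strip weight. A thicker mucosa might slow potassium entry, but that would raise the ratio and understate your difference. A selective 50% increase is therefore unlikely, and your raw KCl forces will let you check.

The other question is whether field stimulation recruits nerves comparably in both groups. Thicker strips could sit differently in the field, which would matter most with near-threshold stimulation. Your matched dimensions and trimming limit this, and with supramaximal voltage and short pulses it is unlikely to explain a loss of one third. Tetrodotoxin at the end would confirm that the responses are neural.

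You could reasonably conclude that electrically evoked contraction is about a third lower, or 40 percentage points, relative to depolarisation-evoked contraction in strips from carcinogen-treated bladders. That points to impaired nerve-mediated activation beyond any general loss of muscle strength. Report the raw forces alongside, since similar KCl responses would also establish a comparable fall in absolute evoked force. The result would not distinguish fewer nerves from reduced transmitter release or weaker receptor responses, and it applies to the wall you sampled, with histology needed to confirm that these bladders had developed cancer.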